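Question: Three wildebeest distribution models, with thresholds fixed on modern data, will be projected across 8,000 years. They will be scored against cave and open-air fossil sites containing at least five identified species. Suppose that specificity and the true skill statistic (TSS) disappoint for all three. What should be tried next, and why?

Model answer: Part of the sample is discarded before measurement, which biases the result if that part is distinctive. Similarly, spinning debris out of detergent-free worm extracts removes membrane-bound protein, so an abundant protein can appear depleted.

The "debris" here is species-poor sites. If these fall mainly in predicted-unsuitable cells, true negatives leave with them, inviting needless refitting.

Richness filtering can itself lower specificity, TSS and AUC while raising sensitivity and precision, though this is known from just one antelope. First check whether rich absences are predicted suitable more often than poor ones, which would confirm the cost to specificity. Then score all sites and raise the minimum stepwise to five, recording counts and prevalence. Compare the three models within each cutoff, looking for a stable ranking without expecting improved discrimination.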